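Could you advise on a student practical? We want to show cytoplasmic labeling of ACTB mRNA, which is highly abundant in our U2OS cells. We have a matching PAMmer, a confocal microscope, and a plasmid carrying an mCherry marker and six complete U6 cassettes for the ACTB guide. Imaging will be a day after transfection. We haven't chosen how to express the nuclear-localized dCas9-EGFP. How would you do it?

People often fear that EGFP will be too dim, but that is a problem for scarce transcripts, and yours is plentiful.

The routine choice, a strong constitutive promoter, does call for thought, because a protein made far faster than its partner can bury the behavior you want to see. CMV-driven dCas9 with just one guide cassette can give no visible cytoplasmic labeling, probably because too little of it gets loaded.

That failure depends on a meager guide supply. Your plasmid has six cassettes, and a CMV line works with tandem guides in these cells.

So use an ordinary CMV-driven dCas9-EGFP line. Deliver the plasmid and PAMmer, image at about 24 hours, and have the students compare background-subtracted cytoplasmic-to-nuclear ratios in about 100 mCherry-positive cells against a six-copy non-targeting control.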